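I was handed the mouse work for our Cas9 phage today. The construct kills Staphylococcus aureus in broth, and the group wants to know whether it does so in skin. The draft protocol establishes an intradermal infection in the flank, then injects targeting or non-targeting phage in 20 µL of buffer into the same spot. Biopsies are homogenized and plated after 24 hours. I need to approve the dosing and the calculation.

Is buffer adequate here? It would worry me on the skin surface, where a small dose dries in about 15 minutes and killing can vanish, probably because bacteria need water during the hours it takes to make Cas9 and die. That setting calls for hydrogel.

Our bacteria and phage both go into the dermis, though, and that tissue stays moist by itself. I will approve buffer as written. I will subtract the targeting group's mean log₁₀ count per biopsy from the non-targeting group's and report the difference with a confidence interval.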